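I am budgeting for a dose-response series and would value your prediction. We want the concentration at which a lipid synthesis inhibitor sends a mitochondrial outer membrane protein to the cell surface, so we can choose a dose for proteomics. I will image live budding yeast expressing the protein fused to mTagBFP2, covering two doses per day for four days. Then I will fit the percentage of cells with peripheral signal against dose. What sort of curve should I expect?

The detail that stands out is an mTagBFP2 organelle fusion scored at the cell surface, with different doses on different days. In live budding yeast, many such fusions can have a plasma membrane ring in one experiment and lack it in the next. Your curve could be jagged, or convincingly rising if rings happen to coincide with the high doses, even with an inactive inhibitor. The ring probably reflects the tag, although it may be blue background.

Here is how I would spend the budget.

1. Construct a GFP equivalent with unchanged promoter, linker, terminus and copy number.
2. Run both fusions through the whole dose range, including zero, in each session. Repeat on several days and keep the daily ring fractions separate.
3. During a session with blue rings, image the untagged parent with matching doses, medium, mounting and settings.

Count rings shared by the parent as background, and those unique to the blue fusion as a probable tag artifact. Choose the proteomics dose from the GFP curve, and book that work only if surface GFP rises reproducibly with treatment.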